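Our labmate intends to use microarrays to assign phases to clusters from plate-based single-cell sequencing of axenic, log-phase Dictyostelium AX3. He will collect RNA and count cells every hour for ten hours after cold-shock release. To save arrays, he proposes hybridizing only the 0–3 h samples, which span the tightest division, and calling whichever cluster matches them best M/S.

A quick match could label the growth cluster as dividing. Growth markers are enriched for genes peaking around 3 h, together with most ribosomal protein genes. Cytokinesis markers are enriched for genes peaking at 5–7 h, ahead of the second division, in samples he would leave in the freezer. Reading the RNA on arrays does not change that timing.

He should hybridize the whole series and provisionally treat 5–7 h as late G2/M/S and 3 h as growth. He should then graph cluster markers, mitotic genes and ribosomal genes against his counts, group genes by peak hour, and test marker overlap with each group hypergeometrically. The later match should carry mitosis annotations and the earlier one translation annotations.

Is this certain to give the right phases? No. These windows are workable but have not been shown to outperform others, and the 3 h peak might also reflect recovery from chilling. He should pay for the extra arrays, start with these windows, and confirm the labels in cells staged by a PCNA reporter and time since division.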